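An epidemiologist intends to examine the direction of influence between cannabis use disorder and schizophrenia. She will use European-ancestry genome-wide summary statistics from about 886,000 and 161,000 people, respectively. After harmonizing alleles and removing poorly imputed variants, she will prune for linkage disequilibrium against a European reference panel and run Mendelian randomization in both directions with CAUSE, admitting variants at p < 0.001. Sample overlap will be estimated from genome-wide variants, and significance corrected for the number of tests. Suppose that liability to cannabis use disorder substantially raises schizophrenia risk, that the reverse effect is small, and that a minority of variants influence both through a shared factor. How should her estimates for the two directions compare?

The two samples are less unequal than they look. If roughly 5% of the cannabis sample are cases, its effective size is about 170,000, similar to that of a nearly balanced schizophrenia study of 161,000. Schizophrenia has the higher SNP heritability, roughly 0.24 against 0.1, so its instruments will be stronger. Weak cannabis instruments admitted at p < 0.001 could bias a simple regression, but CAUSE models their sampling error and the overlap, so the main cost should be a wider interval.

The other concern is that the answer depends on how pleiotropy is handled. With an illustrative standardized forward effect of 0.5, cannabis liability contributes 0.25 × 0.1, or 0.025, to schizophrenia variance, about a tenth of its SNP heritability. Nearly all true cannabis variants would therefore shift schizophrenia risk proportionally, whereas only a minority of schizophrenia variants would act through cannabis liability. A naive reverse regression could give a slope of roughly 0.2, but CAUSE can assign much of that minority pattern to its shared component. Independent pleiotropic effects mostly add scatter. The shared factor would have to drive a large fraction of the instruments to mimic causation, contrary to the supposition.

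She should therefore find a clearly larger positive estimate from cannabis use disorder to schizophrenia, probably with the causal model favoured over sharing. The reverse estimate should be small and more precise, and may still exclude zero. Magnitudes are best compared on a common liability scale, since the two p-values also reflect instrument strength.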